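Crystallographers naturally assume that the proportions leaving a sizing column are fixed properties of a protein. Yet a mostly unpaired protein can become largely paired after several refrigerated days. A first measurement may catch any self-assembling system well before it has settled.

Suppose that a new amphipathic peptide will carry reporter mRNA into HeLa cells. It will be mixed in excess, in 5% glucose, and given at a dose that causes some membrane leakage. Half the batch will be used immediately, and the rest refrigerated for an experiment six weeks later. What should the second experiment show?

This, too, is an assembly sampled early and late, with parts that can redistribute meanwhile. Free and bound peptide loosely correspond to unpaired and paired protein. If the free form causes leakage and declines, the first experiment will exaggerate the later toxicity.

There is a precedent, thinly supported. Particles of the peptide WRAP5 that damage membranes when fresh become much gentler after 30–90 days mixed at 4 °C, and still express well. For another peptide, this is only a suspicion, but enough to treat storage time as a formulation variable. Reserve unmixed ingredients, and at six weeks run old and new particles on one plate. If the pattern holds, the old ones should release less lactate dehydrogenase at 24 hours while retaining adequate expression.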